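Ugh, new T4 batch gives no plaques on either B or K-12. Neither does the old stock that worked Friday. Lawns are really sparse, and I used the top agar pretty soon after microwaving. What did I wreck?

You probably cooked the E. coli with hot top agar, and both phage stocks are likely fine. Sparse lawns on two strains, plus failure of a stock that worked Friday, point to the plating, and T4 needs a growing lawn to make visible plaques.

Melt the top agar completely, then hold it in a 48 to 50 °C water bath. Allow at least 30 minutes for a bottle, or about 10 for 3 mL aliquots. Mix 100 µL of fresh culture with 100 µL of diluted phage, add 3 mL of agar and pour immediately onto a warm plate. Without a bath, wait until you can hold the bottle comfortably in your bare hand.

Include a plate without phage for each strain, and streak the cultures on ordinary plates too. To check both stocks cheaply, spot 5 µL of tenfold dilutions down to 10^-8 on separate lawns. You should often see clearing within 4 to 6 hours at 37 °C, with a firm answer by morning.

- If the lawns are thick and the plaques return, heat was almost certainly the problem, and you can go ahead and titre the new batch.
- If the streaks grow well but the lawns stay thin, check the bath with a thermometer, use 200 µL of visibly turbid culture and make fresh top agar with 0.6% agar in LB.
- If the streaks also grow poorly, suspect tired cultures or the wrong plates, especially ones containing antibiotic. Restart from fresh colonies on plain LB.
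- If the lawns are good and only the old stock makes plaques, the new batch really is weak. Spot it undiluted, and if necessary regrow it from the old stock on log-phase B at about one phage per 10 to 100 cells.

Keep both stocks in the fridge meanwhile. Next time, put the agar in the bath when you start your cultures, so it's ready when they are.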